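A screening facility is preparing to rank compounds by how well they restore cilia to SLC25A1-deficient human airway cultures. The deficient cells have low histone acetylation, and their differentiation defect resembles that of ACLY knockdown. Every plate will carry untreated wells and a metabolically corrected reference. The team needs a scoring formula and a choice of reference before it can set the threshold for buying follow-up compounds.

Let K be ciliated area in untreated deficient wells, P the reference area, and X the area with a compound. Subtracting baseline and scaling gives S = (X − K)/(P − K). This ranks compounds correctly only if P reliably exceeds K.

ACSS2 plus acetate seems a natural reference because the enzyme boosts cellular acetyl-CoA. However, these cultures lack the supply derived from citrate, and the bypass tends to push ciliation below K. The denominator turns negative, so harmful compounds score highest.

P should therefore come from repairing the original route. Introduce SLC13A5 to let citrate enter, add citrate, and confirm its accumulation against transporter-only wells. Validate the reference by FOXJ1 chromatin around day 2 and ciliation at three weeks, since bulk acetyl-CoA can mislead.

Citrate corrects only part of the defect, so S = 1 means partial recovery. Set the purchasing threshold accordingly, and include healthy wells to show the remaining gap.

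Why the bypass harms is unsettled, and effect sizes depend on the culture. Measure P − K and its scatter on a pilot plate first.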